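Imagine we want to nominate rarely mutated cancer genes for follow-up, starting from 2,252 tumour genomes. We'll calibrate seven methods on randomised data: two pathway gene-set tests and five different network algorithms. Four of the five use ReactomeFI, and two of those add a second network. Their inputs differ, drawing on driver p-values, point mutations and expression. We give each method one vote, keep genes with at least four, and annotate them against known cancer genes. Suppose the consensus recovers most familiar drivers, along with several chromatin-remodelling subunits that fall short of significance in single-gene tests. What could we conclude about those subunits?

My first thought is that four methods share ReactomeFI and four votes suffice, so they could carry a gene alone. For that to undermine the list, though, they would have to make largely the same mistakes. They use different algorithms and inputs, two add another network, and each is calibrated on randomised data. I expect correlated votes, but hardly one method counted four times. Membership of the major remodelling complexes is also well established biochemically, so these connections are unlikely to be quirks of one database.

Could a subunit simply borrow signal from a partner such as ARID1A or SMARCA4? That is possible for individual genes, and I would check their own mutations. But falling short in single-gene tests is also what I expect of rare drivers when damage to any of several subunits disables the same complex.

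I would conclude that these subunits are reasonable candidate cancer genes for follow-up, which is what we set out to find. Recovering familiar drivers supports the procedure, although the votes are neither independent confirmations nor proof of driver status. I would start with subunits showing their own excess of damaging mutations and some support outside ReactomeFI, then test them in independent tumours and functional assays.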